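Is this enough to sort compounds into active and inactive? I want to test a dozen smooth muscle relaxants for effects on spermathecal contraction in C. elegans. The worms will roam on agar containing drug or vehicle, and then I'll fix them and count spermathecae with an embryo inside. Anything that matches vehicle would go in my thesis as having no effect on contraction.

It is enough for choosing compounds to pursue, but "no effect" needs more. A spermatheca can be impaired and still give a normal count. Worms on gpb-2 RNAi look fine by occupancy after roaming freely, but immobilize them and roughly half their transits fail, while controls complete theirs. That is a single gene knockdown, and I wouldn't assume any of your drugs will mimic it. Still, your fixed samples would not tell you if one did.

Before fixing, save some age-matched young adults from each plate. Immobilize them on 5% agarose pads with 0.05 µm polystyrene beads, keeping the time off drug short and consistent. Film one of the first three ovulations at one frame per second until the embryo leaves, for 30 minutes at most. Five to ten movies per treatment is a reasonable start. Compare the proportion of failed transits with vehicle worms mounted the same way, and show both assays.

Describe compounds caught only on film as impairing transit under immobilization. Write "no defect detected at this dose" for those that pass both tests, and list any with a normal count but no movies as unresolved.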